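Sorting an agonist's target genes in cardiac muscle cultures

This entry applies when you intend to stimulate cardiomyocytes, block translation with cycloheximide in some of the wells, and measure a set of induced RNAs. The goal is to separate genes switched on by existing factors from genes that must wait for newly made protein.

The usual approach compares cultures once, late in the response, which misses inhibition that has already faded. In endothelin-stimulated neonatal rat myocytes, cycloheximide partly suppresses some transcripts at 1 h but has no clear effect on them at 2 h. With other agonists, too, treat late resistance alone as inconclusive.

Locate each transcript's first rise with a time course. Collect replicated untreated, agonist-only, drug-only and combined samples then and again later, typically at 1 and 2 h. Accept resistance as evidence of an immediate early gene only when inhibition stays below 20% from that first rise.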